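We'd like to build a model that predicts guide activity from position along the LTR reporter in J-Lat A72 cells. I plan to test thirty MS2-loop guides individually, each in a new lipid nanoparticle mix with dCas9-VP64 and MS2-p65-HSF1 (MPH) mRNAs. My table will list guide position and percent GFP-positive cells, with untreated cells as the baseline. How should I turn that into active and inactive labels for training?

Change the baseline before you collect the data. Excess MPH can light up the J-Lat reporter without a targeting guide, so an inactive guide may still beat untreated cells. Your model would then learn that useless positions are good ones. The size of this effect isn't known well enough to fix it afterward with a stricter cutoff.

Formulate all thirty at a mass ratio of 0.8 dCas9-VP64 to 0.00625 MPH to 1 guide. On every plate, include replicate wells of a scrambled MS2-loop guide, matched in formulation and dose, as well as untreated wells.

Look at those controls on the first plate. If scrambled exceeds untreated, step down MPH alone, using separately packaged RNAs and running a targeting guide and the scrambled guide at each level. A smaller total dose would leave the ratio as it was. Co-encapsulate where activation holds and background is low, titrate the dose, and use those conditions for the entire panel.

For each guide, calculate percent GFP minus the same plate's scrambled mean. Label it active only when that difference is clearly positive across replicates, and train on those labels.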